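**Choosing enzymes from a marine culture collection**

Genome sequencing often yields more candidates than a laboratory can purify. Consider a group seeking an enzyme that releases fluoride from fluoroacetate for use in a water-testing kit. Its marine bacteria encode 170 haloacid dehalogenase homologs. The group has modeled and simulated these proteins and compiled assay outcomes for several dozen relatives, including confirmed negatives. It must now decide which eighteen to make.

Rank the candidates with a classifier trained on the complete sequences of assayed relatives. Prepare a structure-aware alignment that preserves both termini, discard columns that never vary, and represent the others by one-hot encoding. Grow a random forest of 1,000 trees, using cross-validation to set the features per split, node size and splitting rule. Devote most places to varied sequences scoring above about 0.8, and save a few for lower scores.

Whole sequences matter because the ability to remove fluorine is partly determined away from the catalytic site, with the C-terminal tail playing a role. It is tempting to reason that a small halogen needs a snug pocket, but simulated pocket size does not sort defluorinators from their relatives. The two kinds also share branches of the phylogeny.

The classifier itself has only a short record of use. Judge it on sequence clusters excluded from training, alongside a nearest-homolog baseline, and fall back on diversity if neither succeeds. Its scores apply to this family and chiefly to fluoroacetate, so any other fluorinated compound requires its own assay.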